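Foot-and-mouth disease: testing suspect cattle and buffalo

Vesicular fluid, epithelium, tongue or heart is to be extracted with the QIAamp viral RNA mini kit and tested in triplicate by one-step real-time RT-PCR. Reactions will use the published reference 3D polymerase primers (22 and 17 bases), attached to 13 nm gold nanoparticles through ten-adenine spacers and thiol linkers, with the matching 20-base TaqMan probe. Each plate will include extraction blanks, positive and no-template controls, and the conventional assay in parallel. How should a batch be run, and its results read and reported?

Run each batch with its full set of controls, check those first, and report samples with reproducible amplification within the validated cutoff as "foot-and-mouth disease virus RNA detected".

Handle specimens in an authorised laboratory under the required containment. Homogenise and clarify tissues, then extract them alongside the blanks. Prepare master mix in a separate clean area, load samples in triplicate, and add the positive control last. Run the conventional assay on the same extracts.

Accept the plate when the positive control falls within its established Ct range and the blanks and no-template controls stay negative. Otherwise, find the fault and repeat the affected work. A workable rule is to call a sample positive when at least two wells give sigmoid curves within the cutoff. If none amplifies, report "RNA not detected". A single positive well, late signals or disagreement between the assays calls for re-extraction and retesting, with an inconclusive report meanwhile. Resample negative animals if clinical suspicion remains strong.

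Record the animal, specimen type, Ct values from both assays and control results. Notify the veterinary authority of positives immediately, without waiting for serotyping.

These calls can be trusted because detection depends on sequence. One might wonder whether primers on gold could pick up related viruses, such as bovine rhinitis viruses or enteroviruses. For that to give a signal, both primers and the probe between them would all have to bind the other virus's sequence. These are the reference assay's sequences, and neither the gold nor the 5′ adenine spacers change the primers' 3′ ends or the probe's need for a match. Cross-reaction is therefore no reason to discount a positive on a valid plate.

Because the 3D target is conserved across serotypes, the result identifies the virus without typing it. Send positives for typing or VP1 sequencing to guide tracing and vaccine choice.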